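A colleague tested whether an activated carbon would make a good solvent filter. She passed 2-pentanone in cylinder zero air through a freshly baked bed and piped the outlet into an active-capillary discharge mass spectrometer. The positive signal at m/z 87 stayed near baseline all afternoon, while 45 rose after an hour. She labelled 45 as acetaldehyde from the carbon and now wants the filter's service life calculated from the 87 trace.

That trace could greatly overestimate service life, because the rise at 45 may be breakthrough. In very dry air, proton transfer from m/z 29, probably N₂H⁺, releases roughly 330 kJ/mol. This can turn nearly all protonated 2-pentanone into fragments, notably 45, without collision energy.

Check by sending the feed around the bed and seeing whether it also gives 45. Then repeat with fresh carbon, adding water-bubbled air downstream of the bed as about three quarters of the inlet flow. Equilibrate for at least eight minutes, calibrate 87 at constant humidity, and calculate service life from that curve.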